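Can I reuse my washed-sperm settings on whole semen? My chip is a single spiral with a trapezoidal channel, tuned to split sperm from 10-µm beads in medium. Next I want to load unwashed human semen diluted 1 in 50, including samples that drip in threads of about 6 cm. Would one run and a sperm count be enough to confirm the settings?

A 6 cm thread means high viscosity. In a double-spiral chip, such semen sends most 10-µm beads out with normally focused sperm despite 50-fold dilution, so sperm counts miss the failure. There, about four passes restore separation.

That may or may not transfer to your geometry. Run fluorescent 10-µm beads once in your thickest diluted semen and once in medium, at equal flow. If semen puts far more at the sperm outlet, try four passes, reloading the sperm fraction and dumping the other, and let bead carryover and sperm recovery settle your protocol.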